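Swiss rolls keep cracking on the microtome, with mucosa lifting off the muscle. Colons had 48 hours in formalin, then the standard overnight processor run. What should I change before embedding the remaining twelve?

Shorten the processing run. Overnight schedules tend to overdehydrate mouse colon, leaving it brittle enough to split along the submucosa. The 48 hours in formalin is unlikely to be the problem.

1. Test an existing block first. Face it, soak it on wet ice for 15 to 30 minutes, and cut slowly at 4 to 5 µm with a fresh blade. Improvement points to dry tissue. A soft, greasy centre or smell of xylene suggests poor infiltration, which needs fresh reagents and reprocessing instead.
2. Hold the remaining rolls in 70% ethanol and try one on a shorter run. Start with 20 minutes each in 70%, 80% and 95% ethanol, three 20 minute changes of absolute ethanol, two 20 minute xylenes and three 30 minute waxes.
3. Keep the wax at or below 60°C and embed promptly, with the spiral flat. If the run must go overnight, put the delay in 70% ethanol.
4. Float sections briefly at about 40°C. If the layers only separate on the bath, lower the temperature a little more.

If the twelve are already processed, embed them without further time in hot wax and rely on soaking, repeating it every ribbon or two. Should the lifting persist in otherwise smooth sections, it probably happened during rolling, so use less tension next time.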